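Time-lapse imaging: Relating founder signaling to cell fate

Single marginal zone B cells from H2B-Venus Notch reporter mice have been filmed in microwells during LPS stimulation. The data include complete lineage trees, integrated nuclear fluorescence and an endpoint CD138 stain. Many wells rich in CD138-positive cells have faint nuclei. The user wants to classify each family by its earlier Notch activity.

Likely problem: Faint nuclei do not establish weak past signaling, even after correction for every recorded mitosis. At equal division number, cells further along plasma cell differentiation are more often reporter-low. About half of marginal zone founders are also dim at the outset despite high Hes1, and these appear more inclined to differentiate.

Remedy: Return to the first frame and divide founders at the valley of their intensity histogram. Keep the bright and dim families separate. Within each group, select endpoint cells of one generation and compare faint fractions across CD138 levels.

Next, subtract background, correct for photobleaching and compare total nuclear signal with F0/2^n, where F0 is the founder's signal and n is the number of divisions. Exclude generations predicted to fall below background. Lower values suggest extra loss, while higher ones suggest new synthesis. Before labeling any family unsignaled, assay Hes1 or Dtx1 in parallel sorted fractions, bearing in mind that neither responds exclusively to Notch.

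Limits: Support is correlative and restricted to one mouse line. No loss mechanism is established, so estimate the effect from your own trees.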